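Cells loaded with dobutamine export it through the transporter OCT1. Adding sumatriptan outside ought to hasten export, yet it can slow it, possibly because the newcomer accumulates inside and occupies the transporter's inner face.

A fungus can turn yellow in response to a distant bacterium. Feed the fungus well, however, and its dense growth barely colours, possibly because more cells divide the same inducer. In both cases, an apparently helpful addition seems to create rivals for something scarce.

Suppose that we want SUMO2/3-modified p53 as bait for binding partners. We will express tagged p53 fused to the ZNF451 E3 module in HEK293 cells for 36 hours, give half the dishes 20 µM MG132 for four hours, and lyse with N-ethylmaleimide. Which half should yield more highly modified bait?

This treatment also preserves rivals, and rivals shrink the target's share. Proteasome inhibition leaves SUMO2/3 tied up on other proteins, much as sumatriptan may tie up OCT1. The treated dishes may therefore give poorer bait, and binding partners could be missed.

MG132 can lower module-driven modification, probably by draining free SUMO2/3, so omit it by default. Laboratories report mixed results, so check by immunoprecipitating from both halves and comparing SUMO2/3 signal per tag signal. For inactive control bait, mutate both of the module's SUMO-interacting motifs, because a single mutant can still work in cells.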